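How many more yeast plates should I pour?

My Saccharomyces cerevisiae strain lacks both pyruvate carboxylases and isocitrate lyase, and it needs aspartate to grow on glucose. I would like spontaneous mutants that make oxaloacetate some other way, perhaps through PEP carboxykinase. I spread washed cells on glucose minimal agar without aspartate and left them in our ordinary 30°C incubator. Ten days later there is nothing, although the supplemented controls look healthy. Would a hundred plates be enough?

**Best answer:** Give the cells more carbon dioxide before you pour more plates. It is a substrate of the reaction you want, and air contains only about 0.04%. Pyruvate carboxylase manages under ordinary incubation, but an enzyme that normally releases CO₂ may need far more to fix it. The right mutant could already be on your agar, unable to form a colony.

Incubate equal inocula in air and in a CO₂ series, say 5%, 20% and the highest level your wild type tolerates. Keep oxygen available and buffer the agar so that the pH stays comparable. Collect late colonies as well as early ones, and restreak them under the same gas.

Sequence them, including a coverage check for amplifications. Recreate the changes separately and in combination, then compare their growth rates with the wild type across the series. Finally, select again with PCK1 deleted. If the colonies vanish, they needed that route.

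I cannot promise these gas levels will work, since another step may be limiting. Empty plates would only justify saying "no suppressors at the CO₂ levels tested".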